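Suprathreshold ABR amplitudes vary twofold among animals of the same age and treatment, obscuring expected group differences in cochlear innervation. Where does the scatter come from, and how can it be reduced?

Much of the scatter usually comes from how the nerve's signal reaches the electrodes and how sound reaches the ear. A twofold range is common, since a coefficient of variation near 20% will produce it. The main sources, roughly in order, are these:

- Recording geometry scales the response. Use fixed landmarks and needle depth at the vertex and mastoid, impedances below about 3 kΩ, and one operator. Head size matters too, so balance the sexes and record weight.
- Sound delivery shifts the effective level, especially at high frequencies. Calibrate each session, fix the speaker or coupler position, and check for wax and middle ear fluid.
- Cooling and anesthesia change neural timing. Hold core temperature near 37 °C and record in the same order at a fixed time after induction. Long latencies are a useful warning of a cold animal.
- Noise and peak picking add error. Average 512 to 1,024 sweeps with alternating polarity, keep filters constant (typically 300 to 3,000 Hz), and measure P1 to N1 blind, treating the summating potential consistently.
- Ears really differ in outer hair cell function and innervation. Measure DPOAEs and compare responses at matched levels above threshold as well as at fixed SPL.

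To find your main source, record five or six animals twice without touching anything, again after replacing the electrodes and speaker, and again a few days later. Those steps reveal averaging noise, placement error and session effects, respectively. Differences that persist belong to the animals, and extra averaging won't remove them.

For analysis, use tone pips matched to the counted regions and examine several levels separately, since a single loud level is poorly place specific. In mice with broad loss from aging or long-past noise, start with wave 1 amplitude near 60 dB SPL if it's measurable in your worst ears, as it tends to track synapse counts better than 80 dB amplitude or growth slope. Interleave groups across days and treat the animal as the unit. Normalizing to the summating potential can cancel geometry, but helps only if that small potential is measured cleanly.

If scatter remains near 20%, plan on about 17 animals per group to detect a 20% difference, or add envelope following responses with modulation near 1 kHz.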